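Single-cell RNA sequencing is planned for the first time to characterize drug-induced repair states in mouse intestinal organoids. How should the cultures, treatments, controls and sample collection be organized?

I'd start with vehicle and drug at two time points in three independent organoid lines, each from a different mouse. Multiplex those 12 samples and aim for 3,000 to 5,000 cells each, at roughly 30,000 reads per cell. Biological replicates will do more for you than extra cells.

- Use cultures at least three passages beyond isolation, with the same matrix lot, seeding density and EGF, Noggin and R-spondin medium. Avoid routine PGE2, CHIR99021 or Y-27632 during treatment.
- Pilot dose and timing by qPCR for Clu, Ly6a, Anxa1 and Lgr5. Choose the lowest dose giving a clear response with good viability. Around 6 to 12 hours and 48 hours are sensible starting points for early responses and established states.
- In that pilot, compare starting one and three days after splitting. Waiting lowers the background of repair genes induced by passaging, but may hide a drug that only sustains the YAP activity of roughly the first 72 hours. Start early if the drug needs it.
- Give each time point its own age-matched vehicle control with identical feeding. If affordable, add a reference such as 1 µM PGE2 or recovery after irradiation, to compare your drug with a known repair response.
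- Pool three or four domes per sample, keeping lines separate. Remove the matrix cold, dissociate in TrypLE for about 10 to 15 minutes at 37 °C, then filter and keep on ice. Aim for over 85 percent viability, and keep digestion times equal because dissociation stress overlaps with repair signatures.
- Label samples with hashtag antibodies or lipid tags, and spread conditions across capture lanes so that treatment is never confounded with batch.

Rehearse the dissociation and labeling on treated organoids before booking the run. If collections fall on different days or the facility is distant, fixation with a probe-based kit such as 10x Flex is easier, although transgenes need custom probes.

Analyze expression as pseudobulk and compare cell-state proportions with each line as the replicate. Keep sister wells for RNA and staining so you can confirm that any new state exists in intact organoids.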